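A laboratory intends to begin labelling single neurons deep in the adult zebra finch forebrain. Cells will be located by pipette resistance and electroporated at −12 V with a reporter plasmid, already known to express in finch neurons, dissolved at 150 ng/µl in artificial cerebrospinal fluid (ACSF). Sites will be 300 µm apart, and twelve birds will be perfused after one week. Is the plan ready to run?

Whether the construct works in a bird is the natural first question, and its record in finch neurons answers it.

Less conspicuous is that a medium designed for intact cells will be applied to porous ones. Opening a membrane admits small ions as well as the intended cargo, which may disturb the gradients on which recovery depends.

The medium here is ACSF. In mouse cortex it allows cells to be found but yields essentially no labelled neurons, possibly because of its sodium, although the mechanism is unproven. Similar solutions succeed in tadpoles, so the outcome in finches cannot be deduced. The risk is twelve unlabelled brains after apparently flawless sessions.

The plan therefore needs a pilot, with potassium gluconate internal solution as the starting choice. Dissolve the plasmid in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3, checking that 290 mOsm suits the bird. Advance only until resistance is 8–10% above baseline, and test silent contacts by evoking spikes. Commit the remaining birds once two or three brains show labelled neurons at the recorded positions.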